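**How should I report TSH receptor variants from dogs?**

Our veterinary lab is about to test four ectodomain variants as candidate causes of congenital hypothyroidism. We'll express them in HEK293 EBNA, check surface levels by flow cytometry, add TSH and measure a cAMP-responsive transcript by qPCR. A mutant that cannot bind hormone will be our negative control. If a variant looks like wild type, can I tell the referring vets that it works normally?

**Best answer**

Test it in a thyroid line first. With some overexpressed receptors, a variant can look healthy by staining and qPCR in production cells and still fail a reporter assay in another host. That hasn't been established for the canine TSH receptor, but it is reason to check before dismissing a candidate. Your nonbinding mutant only shows that you can detect a severe defect.

Transfect EBNA and a thyroid line with little TSH response of its own at three receptor DNA doses. Include a cAMP-responsive luciferase and a β-galactosidase plasmid, and run wild type, empty vector and your negative control, all in triplicate. Keep hormone concentration, serum, timing and readout the same. From the luciferase/β-galactosidase ratios, work out (variant − empty vector)/(wild type − empty vector) within each host and dose.

Go by the thyroid cells if only EBNA passes the variant at all doses. Should less DNA or the matched setup reveal a defect in EBNA, keep that setup. Tell the vets "no defect detected under these conditions" when both lines pass it and the negative control fails, and report it as unclassified until then.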